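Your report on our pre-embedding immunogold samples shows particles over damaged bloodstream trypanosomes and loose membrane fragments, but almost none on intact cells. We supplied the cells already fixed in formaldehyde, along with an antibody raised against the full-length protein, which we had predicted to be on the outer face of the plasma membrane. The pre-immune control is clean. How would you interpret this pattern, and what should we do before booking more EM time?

The likeliest interpretation is that the antibody recognises epitopes that are only accessible once the cell is broken. The clean pre-immune control is encouraging, although it does not prove specificity, and this pattern does not yet rule out a surface protein. I would consider three explanations:

- The protein is on the outer face but shielded by the VSG coat, which restricts access for antibodies and especially gold conjugates. Check your fixation temperature, since fixing warm can abolish labelling beneath the coat, probably by cross-linking VSG into a barrier. Labelling sections, or using a Fab with ultrasmall gold and silver enhancement, may help.
- The epitopes are inside the cell, either on a cytoplasmic domain or in internal membranes such as endosomes. An antibody against the full-length protein cannot distinguish these, so you would need domain-specific antibodies or a tag. A flagellar pocket protein could also be hard to reach after fixation.
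- The antibody cross-reacts with something internal. Test a knockdown or knockout by western blot and immunofluorescence, and affinity purify if the signal persists.

The quickest next step is immunofluorescence on cells fixed exactly as before and cells fixed cold, each with and without 0.1% Triton X-100 for five minutes. For the cold sample, chill and wash the cells in ice-cold PBS with 10 mM glucose and 40 mM sucrose, then fix in 3% formaldehyde at 0°C for ten minutes. Include anti-VSG as a surface control (it stains even when proteins beneath are masked) and an internal marker such as BiP, because formaldehyde alone leaves some cells leaky. In parallel, label live cells for 30 minutes on ice to limit antibody clearance, then wash cold and fix.

If intact cells stain, the epitope is accessible and smaller gold is worth trying. If only live cells stain, fixation is masking it, so fix more lightly. Staining that needs cold fixation but no Triton suggests coat shielding, so fix cold for EM too, piloting it first because gold may still be excluded. Triton does not open a cross-linked coat, so an outline that needs it even after cold fixation suggests a cytoplasmic epitope, while spots between the nucleus and kinetoplast suggest the pocket or endosomes. Surface biotinylation, with a cytosolic negative control, can reveal a shielded external domain because the small reagent penetrates the coat.

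Once specificity is established, I would use thawed Tokuyasu cryosections unless intact cells stain convincingly, since sections expose both membrane faces and internal compartments. A reasonable starting fixative is 4% formaldehyde with 0.1% glutaraldehyde, once you have checked that the epitope survives. Adding it at double strength to an equal volume of culture reduces handling damage, but fixes the cells warm, so reserve that for sections.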